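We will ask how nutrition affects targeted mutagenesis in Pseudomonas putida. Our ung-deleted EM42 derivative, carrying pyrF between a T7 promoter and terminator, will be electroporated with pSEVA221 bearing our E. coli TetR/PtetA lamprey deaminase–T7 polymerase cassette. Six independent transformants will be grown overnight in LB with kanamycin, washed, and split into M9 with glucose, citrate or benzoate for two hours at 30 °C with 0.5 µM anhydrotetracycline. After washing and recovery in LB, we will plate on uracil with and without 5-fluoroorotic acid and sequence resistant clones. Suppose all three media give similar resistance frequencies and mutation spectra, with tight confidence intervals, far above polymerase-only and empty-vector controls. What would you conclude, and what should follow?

We need to work out when a cell could acquire its pyrF mutation. From the moment the plasmid enters, it can make the deaminase fusion unless TetR holds the promoter shut. TetR must first accumulate, and we cannot assume that an E. coli control module stays tight in P. putida, though some Tet modules do and results differ between labs. With ung deleted, even a little leakage can leave lasting mutations.

Our cell then grows into a colony and an overnight culture, spending dozens of generations in rich medium. Any pyrF mutants can persist on the pyrimidines in LB. When we split that culture, all three flasks inherit the same mutants. They get just two hours in M9, possibly much of it adapting, especially on benzoate. Then they return to LB still carrying any fusion protein they made, so mutagenesis can continue under identical conditions.

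Could the resistance simply be spontaneous, or caused by heavy T7 transcription? The empty-vector and polymerase-only controls argue strongly against both. However, neither contains the deaminase, so neither tells us when it acted. Matching spectra would be expected from the same enzyme at any stage. Tight intervals argue against rare early jackpots, but steady leakage in large populations can be very reproducible.

I would conclude that the fusion very probably causes mutations, while leaving the nutritional question open, because there is a substantial risk that most arose in LB. We should first repeat with matched uninduced cultures, plating at the split and before and after recovery, to see how much the induced M9 period adds. If the starting or uninduced frequency is already near the final one, we should then move to a tighter expression system, verified in this strain, before comparing media. Only similar increases clearly attributable to the time in M9 would support saying that carbon source has little effect.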